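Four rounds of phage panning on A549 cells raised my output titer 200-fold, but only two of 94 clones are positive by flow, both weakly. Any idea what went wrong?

Most likely you enriched phage that grow quickly or stick to something other than the cells. Output titer can rise either way, so first check that the output to input ratio rose too. I'd consider these causes, in order:

1. Clones with missing or truncated inserts took over. They amplify faster and often dominate by round four. Run colony PCR on about 20 clones per round and sequence the last set. If inserts are being lost, return to the last intact pool and shorten amplification. With a phagemid, keep 2% glucose in the medium until phage production.

2. You selected binders to plastic, serum, blocker or matrix. These are recovered well from a dish but look negative by flow. Compare pool binding by phage ELISA on A549, blocked empty wells and serum-coated wells. If the cell-free wells light up, preadsorb on those surfaces, alternate blockers and pan in suspension, changing tubes before elution.

3. The screen is missing real binders. Trypsin can remove epitopes, and phage rescued in 96-well plates often display poorly. Retest a dozen clones, including both positives, as PEG-concentrated phage on attached and EDTA-lifted cells with anti-M13 detection. If you screened soluble fragments, check expression and look for amber stops.

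The quickest way to separate these is to do the PCR and ELISA alongside polyclonal phage flow on every round, using the unselected library as your negative. If cell binding peaks at round two or three, simply screen more clones from there. If it appears only on attached cells, screen in that format.

If no pool binds specifically, restart from the round one output with depletion, and stop after two more rounds or as soon as the pool shifts by flow. For a pIII phagemid, hyperphage rescue can help retain weak binders through multivalent display. Keep your two positives, since a weak shift may just mean a scarce antigen.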